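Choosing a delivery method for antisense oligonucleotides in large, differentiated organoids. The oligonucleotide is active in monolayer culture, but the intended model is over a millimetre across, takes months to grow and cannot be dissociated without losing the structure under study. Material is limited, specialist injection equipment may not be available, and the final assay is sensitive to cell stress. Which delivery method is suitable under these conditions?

I would use free (gymnotic) uptake, adding the oligo directly to the medium. It needs no equipment, leaves the structure intact and causes little stress. This assumes a phosphorothioate backbone, since uncharged morpholinos enter poorly unaided.

1. Pilot 1, 5 and 10 µM on two or three spare organoids each, with vehicle and a chemistry-matched control at the top dose. If your monolayer result relied on transfection, test free uptake there first.
2. Replenish at each medium change for two weeks, with gentle shaking if tolerated. Allow three to four weeks for stable proteins.
3. Halve each harvested organoid, using one half for RNA and the other for sections stained for cleaved caspase-3 and your stress marker.
4. Check penetration with about 10% fluorescent oligo, then confirm activity by in situ hybridisation or immunostaining, because fluorescence may just be endosomal.

Expect the outer layers to respond best, so bulk RNA can understate success if your target cells lie there.

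If uptake is weak, extend exposure before trying a cholesterol conjugate. For morpholinos, try Endo-Porter or a Vivo-Morpholino, titrating for toxicity. With Endo-Porter, start near 10 µM morpholino and add time or weekly doses before raising the concentration, which risks stress. Splice skipping can build for weeks in mature, nondividing organoids. Timing may differ in your tissue, so sample at four weeks before calling it a failure.

If you need the core, dose earlier while the organoids are small, or use thick slices if the structure allows. I would avoid lipofection and electroporation, which give patchy delivery and stress the tissue.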